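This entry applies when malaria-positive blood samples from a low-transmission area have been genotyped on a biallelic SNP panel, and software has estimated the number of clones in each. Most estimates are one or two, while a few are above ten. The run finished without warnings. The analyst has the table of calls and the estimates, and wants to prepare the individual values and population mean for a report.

Reset the upper bound to the highest clone count credibly supported by independent local genotyping, and rerun. In THE REAL McCOIL's categorical method this bound is maxCOI, and the starting value, M0, must lie within it.

A generous bound looks safe because homozygous calls ought to exclude high counts. Nevertheless, single-clone samples with no heterozygous calls can receive estimates close to the bound. Most samples remain correct, but a few such errors inflate the mean, and credible intervals can miss the truth. Poorly fitted allele frequencies and poor convergence are possible causes, and neither is established.

After resetting the bound, make these checks.

1. Count infected, genotyped samples, since uninfected participants add nothing. The default requirement is 20 per locus.
2. Calculate each sample's fractions of missing, heterozygous and homozygous minor-allele calls. Be wary when a high estimate accompanies little heterozygosity, especially if a third or more of calls are missing or minor-allele calls outnumber major-allele calls.
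3. For estimated count m and allele frequency p, average 1 − p^m − (1 − p)^m over called loci. Observed heterozygosity far below this value conflicts with m unrelated clones.
4. Vary the bound and M0, and compare every sample, including those first scored as one. A homozygous sample that jumps is an artifact.
5. Raise the bound if samples reaching it have heterozygosity supporting more clones. If no local information exists, report results under several bounds.

This remedy rests on simulations with known maxima. In the field, choosing a bound can be circular, and a low one conceals complex infections.

Do not apply a tight bound at high transmission. For P. falciparum there, consider varcoding, which divides a sample's distinct non-upsA DBLα types by the number recovered per single-clone control, about 45. Expect it to undercount, by roughly a third with realistic gene dropout.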